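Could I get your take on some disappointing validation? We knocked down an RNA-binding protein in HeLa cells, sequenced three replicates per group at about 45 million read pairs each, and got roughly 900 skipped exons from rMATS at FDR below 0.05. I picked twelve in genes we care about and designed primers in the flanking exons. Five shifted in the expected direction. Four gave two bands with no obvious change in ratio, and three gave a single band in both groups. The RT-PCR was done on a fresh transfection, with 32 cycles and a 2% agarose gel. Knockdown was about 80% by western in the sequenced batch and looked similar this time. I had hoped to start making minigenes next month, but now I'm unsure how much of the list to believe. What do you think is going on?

Most likely your list has a real core mixed with small or poorly supported changes. rMATS is permissive at FDR alone, and choosing by gene interest doesn't favor strong events. Look up the twelve in the junction count output and IGV, comparing successes with failures. Then refilter for an inclusion difference of at least 0.15, at least 20 junction reads per sample, and agreement across replicates.

The four unchanged ratios may also reflect the assay, since 32 cycles can reach plateau and agarose hides modest shifts. Try 24, 26 and 28 cycles, quantifying by capillary electrophoresis or polyacrylamide gel.

The single bands probably mean one isoform is rare, so check whether inclusion is near zero or one. It could also be absent, because rMATS builds events from the annotation and can call ones involving isoforms your cells never make. Pool both groups and require split reads across the skipping junction and each inclusion junction, since the summed inclusion count can hide an empty one. If both forms should be abundant, check the predicted sizes, because a tiny exon may not resolve and a long product may amplify poorly. Isoform-specific junction qPCR is the fallback.

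A difference between transfections is less likely given the similar knockdown, but running any leftover sequenced RNA alongside the new batch would settle it.

I would keep next month's plan and build minigenes from the best two or three confirmed exons. First confirm them with a second siRNA or a rescue, to exclude off-target effects. If about eight of ten fresh picks from the filtered list validate, you can reasonably trust that list.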